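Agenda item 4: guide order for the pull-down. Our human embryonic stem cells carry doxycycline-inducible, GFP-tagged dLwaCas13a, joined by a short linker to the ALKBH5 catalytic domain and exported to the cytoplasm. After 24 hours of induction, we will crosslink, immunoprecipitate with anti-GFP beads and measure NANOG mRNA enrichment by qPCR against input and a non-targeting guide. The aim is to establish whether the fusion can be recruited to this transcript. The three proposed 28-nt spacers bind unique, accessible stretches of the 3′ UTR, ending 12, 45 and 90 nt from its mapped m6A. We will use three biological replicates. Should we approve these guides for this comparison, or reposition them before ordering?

The distances from the m6A catch my eye first, because a short linker could limit which adenosines the demethylase reaches, and a nearby guide might cover its substrate. Those would be real considerations for an editing experiment. Here, though, I am measuring whether NANOG RNA comes down with the fusion, and that depends on Cas13 binding its target. All three spacers have a suitable length and recognize unique, accessible sequence.

The ALKBH5 domain is still an enzyme, so I should follow what it might do during 24 hours of induction. Removing the methyl group could change NANOG stability and therefore the amount available to recover. Normalizing each pull-down to its own input accounts for that. Capture uses GFP, so losing m6A would not remove the feature being selected. A shift in NANOG might begin to affect cell state, but it is unlikely to eliminate the transcript within a day.

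ALKBH5 also has some affinity for RNA, while GFP, beads and crosslinking can each contribute background. The non-targeting sample contains the same fusion and goes through the same handling, so enrichment above it should reflect the spacer. Doxycycline exposure is shared as well. The export signal puts the protein where mature NANOG mRNA resides, and catalytically dead Cas13 should not cut the RNA that I want to recover.

Finally, a bound protein at the closest site could compete with an m6A reader, or be hindered by one. That might weaken one guide, but three separate positions make a shared obstruction unlikely. NANOG pseudogenes could contribute to the qPCR, yet they would hardly create guide-dependent enrichment across three unique target sites. Three biological replicates are reasonable for detecting clear recruitment.

Approve all three guides at their proposed positions and run the comparison as planned. I am confident that the design is a fair test of recruitment to NANOG mRNA, and their spacing from the m6A gives no reason to move them.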